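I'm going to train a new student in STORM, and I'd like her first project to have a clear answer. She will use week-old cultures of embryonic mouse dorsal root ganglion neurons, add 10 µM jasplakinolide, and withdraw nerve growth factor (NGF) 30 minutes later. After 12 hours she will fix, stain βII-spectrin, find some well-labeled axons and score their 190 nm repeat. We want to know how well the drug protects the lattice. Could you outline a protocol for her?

A periodicity score is built from the positions of labeled spectrin molecules, so it describes only places that have label. In these cultures, 10 µM jasplakinolide preserves the repeat through 12 hours without NGF, but occasional stretches of axon lose spectrin staining while keeping their tubulin. Withdrawal alone lowers periodicity over that time without reducing coverage. A student hunting for well-labeled axons will pass over the bare stretches and overstate the protection. Teach her this routine instead.

1. Prepare drug and vehicle cultures, each with and without NGF, and co-stain βII-spectrin and βIII-tubulin.

2. Choose axons with the spectrin channel switched off. This habit matters most, because it keeps axons with gaps in the sample. Unbundled distal axons under 700 nm across are a workable choice, from about 3 mm beyond the clustered cell bodies to 40 µm short of the tip.

3. Take widefield images of both channels and binarize them. Thin the tubulin mask to centerlines and register it to the spectrin image. Coverage is the spectrin-positive centerline length divided by the total centerline length. At every gap, she should confirm that tubulin is continuous and in focus.

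4. Score periodicity separately by STORM. One workable recipe is to bin localizations at 10 nm, autocorrelate 1,900 nm segments, average the curves for each axon, and subtract the trough near 95 nm from the peak near 190 nm. Have her record how she treats empty segments, since averaging them in makes absent spectrin look like disordered spectrin.

5. Compare both measures with the matched vehicle controls. Normal periodicity with reduced coverage supports preserved order only where spectrin is still detectable.

She will probably ask what makes the gaps, and the cause is unknown. Tell her to expect a mostly preserved lattice, and have her bring you two plots, one of coverage and one of periodicity.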